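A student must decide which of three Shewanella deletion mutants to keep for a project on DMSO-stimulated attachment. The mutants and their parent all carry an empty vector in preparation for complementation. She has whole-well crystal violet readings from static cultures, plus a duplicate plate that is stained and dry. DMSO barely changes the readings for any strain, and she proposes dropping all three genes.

**Can she discard these candidates?** Not yet. An empty vector can enlarge the surface ring until it conceals a twofold effect arising from anaerobic growth on the well floor.

**What should she do with the duplicate?** She should photograph it from underneath and sideways before dissolving anything, then grade floor and ring independently, comparing DMSO responses between strains.

**Which experiment should decide the shortlist?** She should repeat that scoring with plasmid-free parent and mutants alongside, with and without DMSO, since vector effects need checking in each strain. Mutants lacking a floor response that the parent shows deserve follow-up.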